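# Measuring exploration in two-option reversal tasks

## Why can habit look like exploration?

Exploration is often scored as the proportion of choices of the option with the lower fitted value. Once the values cross after a reversal, every choice of the old favourite counts as exploration, whatever produced it.

In a basal ganglia model with a slowly learning habit pathway, simulated pallidal deep brain stimulation raises this score late after reversal, whether it suppresses local neurons or drives their output axons. Most of the extra errors arise because reward-guided control weakens and habit, still favouring the old option dozens of trials later, gains influence. In such a model, expect a few extra unrewarded choices per 40 trials. Keeping only late trials or fitting separate learning rates for positive and negative prediction errors does not remove the ambiguity.

Habit may explain such rises in people, but this has not been shown. Real exploration, noisier choices and slower relearning remain possible.

## How far does this apply?

The ambiguity applies to any two-option reversal. The model's effect is known for one reversal of 80:20 rewards, followed for 60 trials. Its size with other probabilities, repeated reversals or longer follow-up is not established. The usual score is more defensible on the pre-reversal plateau, where habit and value favour the same option.

## How do I check my data?

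Use this unvalidated check. Compare the condition difference in lower-value choices on the pre-reversal plateau and late after reversal. Similar rises favour general randomness, so report that. A rise only afterwards, in runs on the old favourite, leaves habit or slow relearning open, so fit both. If results are unclear or trials too few, give both habit and exploration interpretations.

## What should I fit and report?

First try adding a choice trace, though this remedy is untested. Update the chosen option's value as Q ← Q + α(r − Q), where r is the reward, allowing separate α for positive and negative errors. Update each option's trace from zero as H ← H + η(c − H), where c is 1 if chosen and 0 otherwise. Fit P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Estimate η so that the trace can be slow. Compare models letting conditions differ in habit weight (κ), value sensitivity (β, lower is more random) or learning rate (α).

Running a simulated habit agent through your whole analysis is a workable way to expose the confound. Also simulate agents differing only in randomness or learning rate. In a new task, try a third option, also untested, so that some choices are neither best nor habitual.

Unless your analysis distinguishes the simulated agents, call the score a "lower-value choice rate" and report the competing explanations.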